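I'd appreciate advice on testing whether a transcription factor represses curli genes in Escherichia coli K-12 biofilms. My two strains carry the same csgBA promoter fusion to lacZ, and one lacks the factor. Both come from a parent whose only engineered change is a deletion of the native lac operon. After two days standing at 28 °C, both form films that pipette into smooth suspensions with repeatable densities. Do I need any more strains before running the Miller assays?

Go ahead with the two you have. A shared deletion is a concern when it disables matrix synthesis to prevent clumps, since that can change how a matrix promoter responds to the regulator. Your lac deletion removes background enzyme activity and leaves curli production intact, and your films already disperse.

Grow independent replicates of both strains together, standing at 28 °C. Resuspend each whole culture, measure Miller units, and give the ratio and difference between strains with their uncertainty. You can read that as the factor's effect on this promoter in your biofilms.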